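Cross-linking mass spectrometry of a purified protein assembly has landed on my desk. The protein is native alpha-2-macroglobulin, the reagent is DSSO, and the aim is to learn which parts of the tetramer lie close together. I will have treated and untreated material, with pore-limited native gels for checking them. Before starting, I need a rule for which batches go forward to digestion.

The customary rule is to discard any batch that shows subcomplexes on the gel, but that would throw away usable protein here. After DSSO, this tetramer partly splits into dimers on pore-limited gels even though it elutes intact in size-exclusion chromatography (SEC).

I will therefore put the quenched reaction and a solvent-only control through Sephacryl S-300 HR at the same concentration. If both emerge at the tetramer position, I will pool the treated peak and leave its shoulders behind. Dimers on a gel of that pool will not disqualify it.

Is this sure to work? No. It is a workable way to recover this protein, but it has not been shown to give better data than skipping SEC, and a particular batch may still fail. A dissociated control would send me back to the preparation or column conditions. An intact control with too little treated tetramer would mean rejecting the batch and trying less DSSO. Whenever I recover enough tetramer, I will digest it.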